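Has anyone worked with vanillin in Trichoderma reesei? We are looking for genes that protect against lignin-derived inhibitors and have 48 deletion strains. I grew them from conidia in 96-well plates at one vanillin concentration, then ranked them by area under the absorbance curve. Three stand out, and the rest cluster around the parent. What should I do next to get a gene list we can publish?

Put all 48 on agar before you write off the other 45. With furfural, Neurospora deletions can give ordinary well readings while their colonies are clearly inhibited. The evidence is narrow and may not carry over to vanillin or Trichoderma, so compare the formats yourself. Agar may miss things too.

1. Run a vanillin series on the parent in each format. Pick one dose that slows it moderately and one that inhibits it strongly but permits recovery. Your single concentration could hide differences. Match any solvent in the controls.

2. Use one carbon source throughout, since switching can shift tolerance.

3. Place equal numbers of conidia on treated and untreated agar, using three independent preparations and including the parent each time. Mark colony radii over several days, and keep plates that initially look empty. Log the waiting period, then fit a slope to the points after growth starts.

4. From those slopes, compute S = (mutant with vanillin / mutant without) / (parent with vanillin / parent without). This corrects for strains that always grow slowly, and S below one points to extra sensitivity.

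5. Repeat the wells alongside, reading at 15-minute intervals for around 20 hours, or longer if your parent needs it. Remove the matched blank and initial absorbance. Replace curve area, which mixes distinct effects, with two numbers. One is the additional time to detectable growth under vanillin, and the other is 1 − treated/untreated final absorbance.

6. Base thresholds on how much the parent's replicates differ. One reproducible sensitivity in either assay is enough to keep a strain. It leaves the list only if both assays are negative.

7. Reintroduce each gene and check for rescue in the assay that flagged it. Examine germination at four and six hours, adding later counts if the parent is slower. Retest on your real feedstock, and try constitutive expression to see whether it adds protection.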